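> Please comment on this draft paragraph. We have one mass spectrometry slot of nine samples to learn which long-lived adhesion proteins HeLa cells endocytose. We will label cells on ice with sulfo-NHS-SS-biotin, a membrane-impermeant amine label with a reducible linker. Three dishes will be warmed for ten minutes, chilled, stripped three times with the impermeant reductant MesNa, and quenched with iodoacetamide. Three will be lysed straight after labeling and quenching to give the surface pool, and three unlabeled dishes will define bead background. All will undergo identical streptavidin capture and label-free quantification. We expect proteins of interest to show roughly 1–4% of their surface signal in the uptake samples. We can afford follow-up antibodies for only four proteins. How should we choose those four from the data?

The natural choice would be the four proteins with the highest ratio of uptake to surface signal, provided they clear bead background. Whether that works depends on what else could leave 1–4% of a protein's surface signal in a stripped sample.

Nonspecific binding and naturally biotinylated proteins could, but your unlabeled dishes would reveal those. Degradation should matter little over ten minutes for long-lived proteins. Recycling could lower the signal, but it would not create false uptake.

Incomplete stripping is harder to dismiss. Even 98% removal leaves 2%, in the middle of your expected range, though results differ between labs and some find far less residue. Three MesNa rounds may do better on average, but efficiency can differ among proteins. Adhesion proteins are a particular risk, because label beneath the cell or within junctions may be poorly accessible. Label entering damaged cells may contribute too. Such residue would be reproducible, absent from unlabeled dishes and indistinguishable from uptake. Your ranking could therefore spend all four antibodies on the proteins that are hardest to strip, and nothing in the present nine samples would tell you.

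You need dishes that are labeled, kept on ice, then stripped and quenched identically. Which samples can make room? The surface pool supplies your denominator, and cutting replication would hurt with signals this small. The unlabeled dishes can go, because cold, stripped samples contain the same bead background as well as the stripping residue. You lose the ability to tell those backgrounds apart, which does not matter for choosing candidates. I cannot say how large the residue will be, but I am confident that it must be measured protein by protein.

Rewrite the paragraph with three surface, three warmed and stripped, and three cold and stripped dishes. For each protein, subtract the cold signal from the warmed signal and divide by the surface signal, keeping intensities on an equal-input scale, since equalizing sample totals would distort these fractions. Then choose the four adhesion proteins with the largest corrected fractions whose warmed replicates consistently exceed their cold controls.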